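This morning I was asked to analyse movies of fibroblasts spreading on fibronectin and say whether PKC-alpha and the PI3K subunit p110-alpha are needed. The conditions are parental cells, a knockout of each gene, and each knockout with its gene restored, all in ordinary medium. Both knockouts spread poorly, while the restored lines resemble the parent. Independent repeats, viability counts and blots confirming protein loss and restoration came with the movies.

I will compare each knockout's spread area with its parent and restored line, using independent experiments as replicates. Two apparent kinase requirements can be misleading when they come from drugs sharing an off-target, as Go6983 and LY294002 reportedly do with L-type calcium channels. These cells received no inhibitors, however, and restoring each gene ties the defect to that gene. There is no reason to add channel blockers. If the measurements bear out the movies, I will report that both kinases are needed for normal spreading under these conditions.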